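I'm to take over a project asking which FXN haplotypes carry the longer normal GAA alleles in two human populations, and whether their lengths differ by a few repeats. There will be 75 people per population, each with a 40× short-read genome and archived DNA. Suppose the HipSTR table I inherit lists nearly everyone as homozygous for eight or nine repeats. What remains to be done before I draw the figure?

That table wouldn't tell me who is really homozygous. Short alleles are common, but at this Alu-embedded repeat HipSTR also often leaves out a longer normal allele, even one that a read could contain. Having fewer spanning reads is probably the reason, though I don't know that. Either way, the alleles at risk are the ones my figure is about, and ExpansionHunter isn't a safe referee because its calls are affected too.

So I need bench time and DNA from all 150 people. Using different assays for the two populations could create a difference by itself.

The SNP haplotypes can come from the existing data. For lengths, I'll do long-range PCR, run a gel, and put the cleaned products on the nanopore sequencer. Around 3,000 reads through the repeat each should support both alleles, though the minimum is unknown. I'll lock the basecalling model, call with TRGT, and open the reads wherever the gel or haplotype disagrees. A capillary-sized subset will check for bias that depth can't fix.

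I'll request the aliquots first and draw the figure from the amplicon counts.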